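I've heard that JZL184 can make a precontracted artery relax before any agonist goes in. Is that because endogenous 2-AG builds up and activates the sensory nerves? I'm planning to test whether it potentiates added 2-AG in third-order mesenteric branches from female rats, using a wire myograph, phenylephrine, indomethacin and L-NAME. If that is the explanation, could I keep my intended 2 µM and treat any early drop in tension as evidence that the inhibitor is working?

JZL184 may indeed relax these arteries at concentrations above 300 nM, as may MAFP above 30 nM, but the cause is unknown. Accumulation of endogenous 2-AG is only a hypothesis, and even the size and threshold of the relaxation are unsettled. An early drop therefore can't show that the inhibitor is working. It could pass for potentiation, or use up the contraction you need for your curve.

The enhancement of added 2-AG is better understood. It results from sparing the lipid from rapid breakdown, probably by monoacylglycerol lipase, and 300 nM is sufficient to produce it in your preparation.

Replace your 2 µM with 300 nM for 40 minutes. Before using any agonist, set up a few pairs of contracted branches, with inhibitor in one bath and matched vehicle in the other. Record throughout the incubation and for as long as a curve would last. If the treated branches relax more, go lower and check again. If they hold equally, run 2-AG from 1 nM to 10 µM and compare the area under the curve with vehicle.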